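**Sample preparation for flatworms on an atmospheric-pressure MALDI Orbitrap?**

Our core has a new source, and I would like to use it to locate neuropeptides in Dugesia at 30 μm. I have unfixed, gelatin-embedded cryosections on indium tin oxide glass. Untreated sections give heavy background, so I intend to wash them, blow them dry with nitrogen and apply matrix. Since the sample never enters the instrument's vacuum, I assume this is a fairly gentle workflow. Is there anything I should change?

**Accepted answer**

Change how you dry them. Washed, unfixed flatworm sections can crack before they reach any ion source, and your pixels are small enough to record the damage.

The probable culprit is the meniscus. A liquid of surface tension γ pulls on a pore of radius r with a pressure near 2γ/r, or about 0.4 MPa for isopropanol at a radius of 100 nm. Turning down the nitrogen or using a desiccator leaves that force in place. Supercritical CO₂ drying removes the liquid–gas boundary altogether, so ask your electron microscopy unit for its critical point dryer and check that your glass fits.

Photograph the section, then dip it in ice-cold 150 mM ammonium acetate for 10 s and immediately in pure isopropanol for 30 s. **Move it into the dryer while it is still wet**, submerged in about 10 ml of isopropanol. If it dries on the way, you lose the benefit.

Admit bone-dry liquid CO₂ slowly for 90 s and at normal flow for 30 s. Purge with liquid CO₂ for 4 min, then hold above 1200 psi and 31 °C for 4 min. Bleed slowly to 550 psi, with the chamber warm enough to prevent condensation, and vent. Your dryer may need more solvent to cover the slide or a longer purge to clear it.

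Next, sublime on about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid. Draw peptides into it in a humidity chamber with 1 ml of 5% acetic acid at 85 °C for 225 s.

Expect fewer cracks, with peptides still detectable and in place, although some tissue may be lost. Support is qualitative and comes from one species on silicon, so try both drying methods on neighboring sections. Score cracks, peptide intensity and off-tissue signal, and confirm that the background is gone and known neuropeptides match the ganglia in a nuclear stain.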